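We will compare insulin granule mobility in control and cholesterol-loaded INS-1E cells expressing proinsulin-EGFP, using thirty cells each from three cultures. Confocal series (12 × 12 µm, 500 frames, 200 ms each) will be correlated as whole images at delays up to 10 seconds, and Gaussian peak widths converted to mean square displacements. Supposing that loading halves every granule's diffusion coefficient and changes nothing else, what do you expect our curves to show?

Whole-image correlation pools docked, diffusing and transported granules into one peak, so a single Gaussian width gives an effective displacement that tends to favour the slower granules. That could mislead if loading shifted granules between populations or changed their brightness. Here every diffusion coefficient falls by the same factor, so the diffusive peak simply takes twice as long to pass through the same shapes.

The recording should resolve this. For a rough coefficient of 0.001 to 0.01 µm²/s, granules move about 0.2 to 0.6 µm in 10 seconds, enough to broaden the peak measurably while remaining well within the field. Each series also lasts ten times the longest delay.

Expect the loaded curves to rise with about half the initial slope of the controls, from the same intercept, which reflects granule size and optical blur. For diffusive motion, the loaded value at 10 seconds should match the control value at 5 seconds. Any confinement plateau will be unchanged but reached later, while any directed transport will narrow the relative gap at long delays.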